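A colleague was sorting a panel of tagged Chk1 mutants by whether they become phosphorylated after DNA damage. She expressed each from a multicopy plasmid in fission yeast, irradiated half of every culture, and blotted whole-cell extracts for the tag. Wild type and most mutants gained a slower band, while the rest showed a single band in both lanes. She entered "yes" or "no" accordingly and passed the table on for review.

The clear induced shifts can stand, but each "no" should read "unresolved." Only a small fraction of multicopy Chk1 shifts, and a mutation can lower that fraction until it is invisible. The wild-type lane proves only that a wild-type amount can be seen.

She should retest those mutants, with and without irradiation, beside wild type, S345A and empty vector. After cold lysis with phosphatase and protease inhibitors, she should rotate 10 mg of protein with mouse anti-tag antibody for an hour at 4°C, then with protein A beads for another hour. The beads are washed three times and boiled in sample buffer, and the eluate is divided between two blots. One is probed for phospho-S345, and the other with rabbit anti-tag antibody to measure recovery. This concentrates Chk1 and detects the phosphate without relying on a shift.

Any reproducible induced phospho-specific band earns a "yes," however faint. Its absence earns "no detectable S345 phosphorylation" only if recovery is comparable to wild type, wild type responds, and the negative controls are blank. Other sites remain untested.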